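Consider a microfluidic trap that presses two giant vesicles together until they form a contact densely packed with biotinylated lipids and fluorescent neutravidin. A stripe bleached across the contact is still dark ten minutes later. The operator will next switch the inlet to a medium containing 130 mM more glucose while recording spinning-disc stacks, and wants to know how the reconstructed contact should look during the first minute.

The stripe was bleached while the bonds were unloaded, so it tested only thermal motion. Extra glucose draws water from the vesicles into the gap, raising blisters that stretch nearby bonds. Stretching drives those bonds toward close contact far harder than diffusion does, and they slide aside intact. Expect dark, linker-free holes, which crowding keeps small and near the edge. To check, match the holes to blisters in a lipid channel and sum background-subtracted neutravidin intensity over the contact. Evidence for bond conservation is limited, but a steady total supports displacement.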